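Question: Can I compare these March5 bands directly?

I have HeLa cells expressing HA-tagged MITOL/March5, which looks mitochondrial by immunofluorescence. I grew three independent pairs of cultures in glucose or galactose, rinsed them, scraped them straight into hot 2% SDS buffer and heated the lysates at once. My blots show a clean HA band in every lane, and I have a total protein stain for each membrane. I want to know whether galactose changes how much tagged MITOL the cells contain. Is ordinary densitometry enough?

Best answer: Yes, it is. MITOL blots become misleading when cells are broken without detergent and separated into fractions. A substantial part of the tagged protein can then leave the mitochondria and turn up in the cytosolic lane, possibly because the ATPase p97 goes on extracting it in the homogenate. That is the setting for adding the p97 inhibitor NMS-873 to the lysis buffer.

Your cells went straight into hot SDS. This denatures enzymes and collects membrane and soluble proteins in one sample, so there is no other fraction for MITOL to escape into. You can use the blots you have.

Choose an exposure within the linear range and subtract the local background from each HA band. Divide that value by the total protein signal in the same lane. For each pair of cultures, divide the normalized galactose value by the normalized glucose value. Report all three ratios with their geometric mean, and calculate any confidence interval on the log scale. The result is the fold change in tagged MITOL per unit of cell protein.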